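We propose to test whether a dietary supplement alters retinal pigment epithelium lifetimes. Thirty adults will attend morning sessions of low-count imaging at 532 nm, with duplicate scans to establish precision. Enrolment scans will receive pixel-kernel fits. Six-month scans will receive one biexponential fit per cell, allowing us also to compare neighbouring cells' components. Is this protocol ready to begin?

The duplicates share an analysis, whereas the two visits do not. Repeats are blind to any error that they have in common, so their agreement overstates certainty. Simulations of a cyclic peptide, for example, can all return one wrong shape because none crosses the same energy barrier.

Here both duplicates inherit the way photons are grouped. In dim retinal images, whole-cell pooling can lengthen the fitted mean lifetime relative to kernels, perhaps because the slow tail becomes better sampled. An inert supplement could appear active.

Please revise before starting. Use cell fits at both visits, summing raw histograms without one-pixel borders and requiring 300 photons for maximum-likelihood fitting. Evidence across laboratories is mixed, and the offset may vary with brightness and estimator, so run kernel fits alongside and report the paired differences at each visit. Finally, pooling does not make single-cell components dependable. Compare neighbours by phasor coordinates, which need no fit and repeat much better.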